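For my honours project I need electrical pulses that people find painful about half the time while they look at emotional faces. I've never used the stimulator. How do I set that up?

Use a staircase, in which the computer lowers the current after each "painful" response and raises it after each "not painful", settling at that person's 50% point. First, get an experienced user to train you on an isolated constant-current stimulator approved for human use. Your ethics approval should cover a maximum current and exclusions such as heart conditions, implanted devices, epilepsy and pregnancy.

With the output off, attach a gelled bar electrode to clean, unbroken skin on the nondominant forearm, keeping both contacts on that arm. Use single 2 ms pulses, starting at 0.5 mA and rising in steps of about 0.25 to 0.5 mA until one just hurts. Explain that "painful" means the first hint of pain, and that they can stop at any time.

From there, run about 30 staircase trials with steps of 5 to 10%, roughly 10 seconds apart, and average the last six currents at which the direction reversed. PsychoPy has this built in, and you can set the dial by hand if necessary.

Calibrate with neutral faces and the real task's timing, with the computer triggering the pulses. Self-triggered ones tend to hurt less, so a threshold people set for themselves can be painful well over half the time in the task.

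Pilot on four or five people. Anything from 30 to 70% painful overall is workable. If it drifts beyond that, adjust between blocks, keeping the current identical across emotions so you don't cancel your effect.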